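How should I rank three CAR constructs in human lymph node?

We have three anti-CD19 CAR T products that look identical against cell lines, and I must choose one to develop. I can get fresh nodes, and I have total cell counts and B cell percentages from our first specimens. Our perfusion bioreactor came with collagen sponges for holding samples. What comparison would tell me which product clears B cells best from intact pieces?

Most people would start with the supplied sponges, but lymphocytes wash out of them and viability drops, muddying any ranking. Instead, set four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C, without sponges, and perfuse. After 24 hours, add labeled T cells to the medium, one per tissue B cell. Leave the gel on, because small numbers get in despite its fine pores. Harvest 48 hours later and rank by live B cell loss against matched tissue given untransduced cells. Greater infiltration need not mean greater killing.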